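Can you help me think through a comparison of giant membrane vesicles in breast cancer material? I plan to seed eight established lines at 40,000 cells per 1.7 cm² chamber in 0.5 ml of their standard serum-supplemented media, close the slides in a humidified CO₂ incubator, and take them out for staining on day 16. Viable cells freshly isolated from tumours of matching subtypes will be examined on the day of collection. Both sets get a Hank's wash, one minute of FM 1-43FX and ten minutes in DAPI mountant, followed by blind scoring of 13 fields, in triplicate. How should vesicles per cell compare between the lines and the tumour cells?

Let's follow the membrane from seeding. We start with 40,000 cells in 0.5 ml, with no feeding described for 16 days. Most lines will reach confluence in roughly a week, then exhaust and acidify their medium. Dying cells turn membrane into blebs and apoptotic bodies. Could ordinary monolayer growth also make vesicles? Possibly, but it would need to rival prolonged starvation, and we have no reason to expect that.

Next we wash, losing free vesicles and detached cells while keeping tethered blebs and stuck debris. The tumour cells have already lost their released vesicles during isolation, and we have selected the viable ones.

Then we stain and mount. FM 1-43FX labels membrane whatever its origin, and a typical glycerol mountant can make unfixed cells bleb within ten minutes, so both sets can gain new vesicles. Finally, we divide by the remaining nuclei, which inflates the ratio wherever dead cells left vesicles behind.

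We should expect vesicles in both sets, probably more per cell in the starved lines, although heavy detachment or mounting damage could obscure that difference. It would not demonstrate a biological difference between lines and tumours. We should use fed, subconfluent cultures at two to three days, match handling and viability, and image both sets in isotonic buffer.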